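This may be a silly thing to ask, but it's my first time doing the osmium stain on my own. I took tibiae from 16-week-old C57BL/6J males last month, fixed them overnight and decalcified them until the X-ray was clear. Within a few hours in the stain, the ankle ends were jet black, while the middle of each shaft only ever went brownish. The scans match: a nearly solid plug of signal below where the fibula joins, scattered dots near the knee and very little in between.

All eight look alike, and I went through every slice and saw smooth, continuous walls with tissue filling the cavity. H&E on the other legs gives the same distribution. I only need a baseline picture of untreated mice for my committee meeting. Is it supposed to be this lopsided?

Yes, that is the normal pattern. Below the fibular junction, the tibia is packed with constitutive marrow fat, which forms early in life. The dots near the knee are regulated adipocytes, which are sparse in young C57BL/6J males, and the midshaft is mostly blood-forming marrow. Your matching H&E confirms that the stain worked.

For the committee, I would show:

1. A representative whole-tibia rendering, with the growth plate and fibular junction labelled.
2. Proximal and distal H&E images beside it.
3. Fat volume for all eight mice, plotted separately above and below the junction, since the distal plug dominates the total.

Save your threshold and region boundaries for later experiments, where the proximal region is the likeliest to respond to treatment.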